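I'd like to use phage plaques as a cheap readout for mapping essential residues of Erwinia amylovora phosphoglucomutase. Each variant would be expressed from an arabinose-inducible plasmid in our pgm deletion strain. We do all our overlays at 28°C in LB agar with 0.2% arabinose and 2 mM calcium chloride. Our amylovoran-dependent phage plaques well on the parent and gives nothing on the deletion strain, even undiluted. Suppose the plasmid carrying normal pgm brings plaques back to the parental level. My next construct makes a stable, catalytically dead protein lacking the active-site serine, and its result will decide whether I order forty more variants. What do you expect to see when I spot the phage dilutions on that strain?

The deletion strain gives nothing even with undiluted phage, and normal pgm restores plaques, so the readout depends on something the plasmid supplies. Phosphoglucomutase makes glucose 1-phosphate, which feeds the UDP-glucose and UDP-galactose needed for amylovoran. The active-site serine carries the phosphate that is passed to and from the sugar, so a folded protein without it should not reopen that route.

The medium could in principle bypass the block. Arabinose, however, enters metabolism through the pentose phosphate pathway, on the wrong side of the missing step. Traces of galactose or maltodextrins in LB, or a side activity of another mutase, would be equally available to the deletion strain. That strain is already resistant on these same overlays, so those sources are evidently too small.

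Overexpression could magnify a trace of activity. Induction might give ten to a hundred times the normal amount of protein, which would matter for a variant retaining one percent of its activity. For a really dead enzyme, with activity down by a hundred thousandfold or more, it gives at most a thousandth of normal capacity. Occasional mistranslation back to serine should also give only a small fraction. Coating a cell in polysaccharide takes millions of sugar units every generation, and a plaque needs several efficient rounds of infection before the lawn matures, so I doubt that such a trickle would suffice.

Genetic reversion would be far too rare to make a lawn susceptible, and a complete deletion leaves no chromosomal serine codon to recover by recombination. Clearing by concentrated lysate is also unlikely, because the undiluted stock already leaves the deletion lawn untouched.

I expect an intact lawn with no plaques at any dilution, including the undiluted spot, just as on the deletion strain. I would spot the normal pgm strain alongside it on the same batch of agar, and order the forty variants if that contrast appears. I am quite confident of this outcome, although later variants with partial activity may well score as normal under full induction.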